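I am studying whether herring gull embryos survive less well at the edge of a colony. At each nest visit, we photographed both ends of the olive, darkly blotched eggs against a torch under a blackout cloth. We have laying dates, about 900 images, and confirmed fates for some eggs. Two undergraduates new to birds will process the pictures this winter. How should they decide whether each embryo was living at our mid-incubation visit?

Most people would begin by searching for blood vessels and calling eggs without them dead. Gull shells can mask such detail, so you could end up measuring shell darkness as mortality.

Ask the students to examine the rim of the bright air pocket at the blunt end. It stays well defined in life and loses definition as the contents decay. They should enter "alive" for a sharp, smooth rim, "dead or infertile" for a hazy one, and "unreadable" for an inadequate photograph. Absent vessels should carry no weight. When they hesitate, a uniformly dark shadow with a definite edge in the pointed-end view supports life, although a merely large shadow does not.

This approach rests on limited evidence from ibis, so calibrate it for gulls. Use eggs that hatched to find when the rim becomes reliably sharp and to make reference pictures for each age. Treat earlier haziness as inconclusive. Then give both students different images of known status, concealing fate and nest position. Check how often each recognizes living embryos, how often each recognizes dead ones, and how well they agree before comparing locations.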